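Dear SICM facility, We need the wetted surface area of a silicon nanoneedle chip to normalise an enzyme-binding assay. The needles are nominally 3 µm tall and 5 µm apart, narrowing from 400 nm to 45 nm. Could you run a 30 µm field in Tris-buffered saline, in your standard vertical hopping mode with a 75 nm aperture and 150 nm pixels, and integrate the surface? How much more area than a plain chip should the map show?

Thank you for including the dimensions. The extra area you want consists almost entirely of surfaces parallel to our probe's motion. An instrument that locates surfaces by a threshold response can miss those it only skims, and its software then joins the remaining points into a convincing floor.

Your needles should add about 8% by geometry. Their walls, though, are roughly 3.4° from vertical, and their tips are smaller than the aperture and well below the pixel size. The ion current probably won't fall far enough until the pipette approaches the substrate. We would expect the map to show little gain over plain silicon, which would make your binding per unit area too high.

In vertical hopping mode, needles this sharp and steep can be lost outright rather than thickened, so we suggest an oblique scan. We would align the pipette and hopping axis 33° above the chip and use 7 µm hops, above the estimated minimum of 5.5 µm. Each needle will hide about 4.6 µm of ground, so we would rotate the chip to see the far faces. After slope correction and conversion to substrate coordinates, we can estimate area from the needle counts and dimensions. Please send a spare chip with electron micrographs, since the technique is only lightly validated and we need to check both the recovered shapes and any scanning damage.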